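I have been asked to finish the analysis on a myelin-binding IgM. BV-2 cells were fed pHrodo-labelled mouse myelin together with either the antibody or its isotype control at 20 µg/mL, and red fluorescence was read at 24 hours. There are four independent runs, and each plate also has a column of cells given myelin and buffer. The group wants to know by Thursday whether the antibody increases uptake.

Control IgM can itself push 24-hour myelin uptake below vehicle, so an inactive antibody could beat it. My baseline therefore has to be the buffer column. For each run, I will subtract background and calculate test/vehicle, control/vehicle and test/control, then report all three with confidence intervals from the log ratios. I can claim increased uptake only if the test/vehicle interval lies above 1, and specificity only if test/control also passes. Evidence for this suppression is limited to one control product, so control/vehicle will tell me how ours behaves.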